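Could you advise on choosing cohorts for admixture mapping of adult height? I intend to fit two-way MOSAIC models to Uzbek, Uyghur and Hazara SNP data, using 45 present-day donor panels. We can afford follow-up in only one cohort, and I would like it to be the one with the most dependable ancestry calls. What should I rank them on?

In MOSAIC fits to real human populations, Fst between the inferred sources tells you almost nothing about expected local ancestry accuracy. Picking the cohort with the most divergent sources would therefore be a poor rule. Rst, the contrast in how the donors relate to the two sources, does better, though it explains only about a tenth of the variance in expected accuracy.

For each cohort, build partial source genomes a and b from the most probable ancestry of each segment. Using Weir–Cockerham Fst as F, evaluate [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]) for every panel p. The average of the 45 values is Rst.

Next take the haploid ancestry probabilities X across G positions and compute E[r²] ≈ [ΣX² − (ΣX)²/G] / [ΣX − (ΣX)²/G], averaging the two ancestries. This follows true accuracy but overstates it.

Tabulate both beside source Fst. There is no established pass mark for Rst, so read it comparatively. Spend your follow-up budget on the cohort best supported by E[r²] and Rst together.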